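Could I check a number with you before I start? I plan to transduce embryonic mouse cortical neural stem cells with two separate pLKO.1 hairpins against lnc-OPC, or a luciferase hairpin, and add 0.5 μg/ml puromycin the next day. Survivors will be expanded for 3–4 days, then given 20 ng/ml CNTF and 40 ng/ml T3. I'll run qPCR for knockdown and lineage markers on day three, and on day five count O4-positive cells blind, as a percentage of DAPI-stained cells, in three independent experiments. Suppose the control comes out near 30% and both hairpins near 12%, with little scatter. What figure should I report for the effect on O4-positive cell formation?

The arithmetic is simple, so I want to check that the assay suits these cells. O4 staining was established on rodent oligodendrocyte-lineage cells and relies on accessible surface sulfatide and related lipids. Differentiating mouse cortical stem cells provide that, as long as I stain before any detergent step. Puromycin selection, largely worked out on robust cell lines, assumes that transduced cells tolerate the dose. Neural stem cells are more delicate, but 0.5 μg/ml is modest, and the luciferase control undergoes the same selection.

Could the hairpins simply slow proliferation, leaving fewer precursors? Because I am counting O4-positive cells as a fraction of all nuclei, a general growth reduction largely cancels. To turn 30% into 12%, the odds of a cell being O4-positive must fall about threefold. That would require strongly lineage-selective loss or a large density difference. Nothing described suggests either, and plating equal numbers of viable survivors before differentiation limits the density effect. A selective failure to expand oligodendrocyte precursors would still be a real reduction in O4-positive cell formation, although it would affect the mechanism I proposed. Agreement between two separate hairpins also makes an off-target explanation unlikely.

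Provided qPCR confirms knockdown, I would report about a 60% relative reduction in the proportion of O4-positive cells, from 30% to 12%. That is 18 percentage points, or 0.4 times control. I would give each hairpin separately with its interval across the three experiments, and describe the effect as reduced O4-positive cell formation.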